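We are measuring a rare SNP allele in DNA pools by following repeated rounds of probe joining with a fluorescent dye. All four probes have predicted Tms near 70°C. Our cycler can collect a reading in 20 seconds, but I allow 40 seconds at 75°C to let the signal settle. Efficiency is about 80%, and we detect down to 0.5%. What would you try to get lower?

Cut the read to 20 seconds, provided fluorescence stays reliable. Although 75°C exceeds your probes' Tms, the ligase probably still joins briefly bound probes, and those false products amplify and hide rare alleles. Ten surplus seconds can cost about threefold in sensitivity without affecting efficiency.

Next, shorten one probe on each strand to a Tm of 65–67°C, keeping the product's Tm at least 10°C above the probes'.

The gain is not established across assays, so run standards and about 25 wild-type samples before and after. Look for better separation between wild type and your lowest standards.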